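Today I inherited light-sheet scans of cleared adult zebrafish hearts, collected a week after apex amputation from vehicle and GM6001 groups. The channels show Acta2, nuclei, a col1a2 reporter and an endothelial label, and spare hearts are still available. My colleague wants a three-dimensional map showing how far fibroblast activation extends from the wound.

Most people would threshold Acta2 and plot it against distance from the cut. Here that would map the wrong cells. These fibroblasts activate without detectably increasing acta2, and the surplus Acta2+ cells under GM6001 lack the col1a2 reporter, so even a "myofibroblast-like" legend would mislead.

I will instead segment reporter-positive, non-endothelial cells and map their density, then probe spare and uninjured hearts for postnb and fn1a/b within that population. Acta2 gets its own layer. After masking vessels, I will calculate what share of Acta2+ cells carries the reporter, anticipating almost none.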